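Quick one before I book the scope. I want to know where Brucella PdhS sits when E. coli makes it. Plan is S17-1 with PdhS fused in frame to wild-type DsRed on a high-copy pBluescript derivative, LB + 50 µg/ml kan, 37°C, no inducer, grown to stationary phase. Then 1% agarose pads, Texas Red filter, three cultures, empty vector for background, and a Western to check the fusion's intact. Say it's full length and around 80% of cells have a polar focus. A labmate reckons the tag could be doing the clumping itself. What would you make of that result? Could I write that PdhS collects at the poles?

Wild-type DsRed is the part I'd change. It's an obligate tetramer and tends to aggregate even without a partner. PdhS is a histidine kinase, so it probably dimerizes, and joining the two could cross-link the fusion into large clumps. With a high-copy plasmid, even leaky expression can supply plenty of protein by stationary phase, and the nucleoid pushes aggregates towards the poles. So your labmate is right: the tag could give you a polar focus in 80% of cells, whatever PdhS does alone.

Your controls wouldn't reveal that. Empty vector only measures background, aggregated protein can run at full length on a Western, and all three cultures would share the artefact. You could write only that PdhS–DsRed forms polar foci.

Before booking, I'd reclone with a monomeric tag such as mCherry or mGFP and include a tag-only strain. If the foci persist, lower the expression and check solubility or IbpA colocalization, since PdhS might form inclusion bodies itself. Immunofluorescence with a small epitope tag would also test whether it reaches the poles without DsRed.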